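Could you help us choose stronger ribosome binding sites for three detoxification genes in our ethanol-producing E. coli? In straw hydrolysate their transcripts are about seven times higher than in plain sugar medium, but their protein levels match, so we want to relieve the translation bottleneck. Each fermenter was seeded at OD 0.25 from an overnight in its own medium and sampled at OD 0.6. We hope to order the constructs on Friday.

About 40% of your sampled biomass, 0.25/0.6, came from the overnights, so the bottleneck may not exist. Even with matched media, stationary controls can accumulate acetaldehyde and stockpile detoxification enzymes, while hydrolysate cultures clear their aldehydes and relax. That inherited stock would conceal normal induction, with or without general stress markers.

Hold the order. Measure the three proteins in each seed culture separately, then repeat the comparison after eight or more exponential doublings. If protein ratios approach transcript ratios, drop the redesign. If the gap persists, check protein stability before changing binding sites.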